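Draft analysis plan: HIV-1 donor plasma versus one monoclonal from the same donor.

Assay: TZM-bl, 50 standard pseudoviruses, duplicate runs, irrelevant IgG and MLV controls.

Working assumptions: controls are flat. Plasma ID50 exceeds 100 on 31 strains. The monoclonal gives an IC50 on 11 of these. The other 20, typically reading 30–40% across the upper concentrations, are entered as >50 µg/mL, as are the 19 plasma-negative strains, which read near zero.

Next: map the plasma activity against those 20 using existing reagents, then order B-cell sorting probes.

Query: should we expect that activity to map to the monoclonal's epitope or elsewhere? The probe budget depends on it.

On the tabulated values, the monoclonal explains 11 of 31 plasma-sensitive strains, which would suggest a second specificity for the other 20. That inference assumes that an IC50 above 50 µg/mL means the antibody does not recognize the virus. Yet the same entry covers two different behaviors: 30 to 40% inhibition on those 20, and almost none on the 19 plasma-negative strains.

Noise is an unlikely explanation for inhibition that persists across several concentrations and sorts with plasma sensitivity. Toxicity or nonspecific inhibition should also affect MLV and the other 19 strains, and irrelevant IgG is flat. Simple low potency would give curves still rising at the top dose. A plateau instead suggests that the antibody recognizes these viruses but neutralizes only a fraction of each population, as can happen when Env varies in glycosylation or conformation.

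Read that way, the monoclonal acts on essentially the same 31 strains as the plasma and misses the same 19. An unrelated specificity would have little reason to reproduce that pattern. The monoclonal alone cannot explain plasma inhibition above 50% where it plateaus, but related antibodies in the donor could, by binding the same site with greater tolerance of Env heterogeneity. Probes designed to exclude that site would then discard the very cells being sought.

The activity should therefore be expected to map mainly to the monoclonal's epitope or an overlapping one. This is probable, though unproven. Record the 20 as partially neutralized, with their plateau heights, and begin the planned mapping by testing plasma against epitope knockouts or competitors on a few of them. Budget for a probe that preserves the epitope, paired with its knockout, and fund other sites only if the plasma activity survives that test.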